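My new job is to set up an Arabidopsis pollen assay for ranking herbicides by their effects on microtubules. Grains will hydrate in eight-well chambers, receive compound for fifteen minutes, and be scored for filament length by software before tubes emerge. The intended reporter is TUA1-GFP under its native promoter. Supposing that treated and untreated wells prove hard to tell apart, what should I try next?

Before raising any doses, I should ask what the untreated image can show. The assay depends on a labelled subunit moving from polymer into solution. If most of that label is in solution from the start, destroying the polymer barely changes the picture.

TUA1-GFP could put me in exactly that position, making active herbicides look harmless. Tubulin fusions can give mostly diffuse light in Arabidopsis grains, even when a pollen isoform is expressed natively in its own mutant. Inefficient incorporation is one possible reason and a large free pool another, with neither demonstrated. Not every laboratory gets the same result, so I will stain untreated grains with anti-β-tubulin and look for arrays missing from the GFP image.

If they are there, I will skip stronger promoters, other isoforms and EB1 fusions, which are all poor bets. My next construct will be LAT52::mCherry-MBD, the N-terminally tagged microtubule-binding domain of MAP4, which marks both grains and tubes. Moderate expression should spare germination, growth and fertility, and I will verify that in a homozygous line. I will also reject lines more bundled than immunostained wild type. Before ranking anything, I need filaments in the control wells that disappear after about fifteen minutes in 1.5 μM oryzalin.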